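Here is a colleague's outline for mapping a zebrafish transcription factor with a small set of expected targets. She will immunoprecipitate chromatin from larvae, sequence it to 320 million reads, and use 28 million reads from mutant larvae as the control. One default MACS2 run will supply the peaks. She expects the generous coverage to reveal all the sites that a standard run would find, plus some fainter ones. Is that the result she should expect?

She could get fewer sites. Very deep NLRC5 libraries from mouse T cells give about half the peaks of their own subsets under MACS2 2.0.10 defaults. Whether her zebrafish data behave likewise needs testing.

I would add five random draws of 30 million reads, called exactly like the full library against the same control, and compare peak locations. She should test recurring peaks absent from the full call in a biological replicate or by ChIP-qPCR against the mutant. Confirmed losses mean building her list from the draws. Otherwise, she should use everything.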